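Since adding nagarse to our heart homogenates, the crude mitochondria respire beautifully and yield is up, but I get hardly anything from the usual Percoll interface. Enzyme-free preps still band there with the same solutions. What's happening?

Most likely your mitochondria are banding somewhere else, and I'd look lower first. Nagarse releases interfibrillar mitochondria and probably also detaches lighter membranes that act as floats, so intact mitochondria may be dense enough to pass through a layer that used to hold them. Good crude respiration and normal enzyme-free gradients argue against poor extraction or faulty solutions.

The next possibility is clumping with partly digested myofibrils, made worse by loading more material now that yield is up. Third, carried-over nagarse may keep digesting during the run, leaving damaged, swollen mitochondria that stay high.

To tell these apart, run treated and enzyme-free samples side by side at equal protein loads. Collect every layer, including the loading zone and pellet, and compare total citrate synthase activity in each with what you loaded. Wash the richest fraction and check its respiration with and without added cytochrome c.

If the activity is low in the tube and well coupled, simply collect it there, or add a denser cushion, around 60% isotonic Percoll, to catch it above the debris. If it sits in clumps or a broad smear, halve the load, resuspend gently and repeat the clearing spin at about 700 × g. If it stays high and cytochrome c stimulates respiration by more than roughly 15%, suspect damage. Halve the enzyme or digestion time, dilute promptly into cold buffer with 0.5% fatty acid-free BSA, and wash twice before loading. EGTA won't reliably stop nagarse, which is a serine protease.

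When recovering fractions, dilute them about tenfold before spinning at 10,000 × g for 10 minutes, and aspirate rather than pour, because pellets in residual Percoll are very loose.

If recovery remains poor, switch to a brief trypsin digest stopped with soybean inhibitor, or go enzyme-free, which is also better for studying outer membrane proteins. For respiration alone, your washed crude prep may be all you need.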